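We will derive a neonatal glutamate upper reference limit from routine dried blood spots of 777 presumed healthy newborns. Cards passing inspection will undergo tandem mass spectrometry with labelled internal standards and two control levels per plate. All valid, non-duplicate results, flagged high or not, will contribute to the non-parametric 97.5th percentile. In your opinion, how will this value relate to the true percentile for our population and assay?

A non-parametric percentile depends on the order of the results. With 777 newborns, the 97.5th percentile lies at rank 0.975 × 778, or about 758.6, between the 19th and 20th highest readings. How far the readings above it extend has no effect.

That limits the harm from retaining a few extreme glutamate values. Three spurious highs, however large, would move the limit about three places among the genuine results, to roughly their 97.9th percentile. Ordinary sampling uncertainty is larger, at roughly nine places either way for 95% confidence. Serious inflation would require artefacts in a couple of percent of samples, which is unlikely with presumed healthy infants, inspected cards, internal standards and plate controls. Removing flagged results would instead cut off the genuine upper tail and bias the limit downwards.

Your value should therefore be a sound, approximately unbiased estimate of the true 97.5th percentile for this population and assay. Report it with a 95% confidence interval, running from roughly the 749th to the 767th ordered result.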